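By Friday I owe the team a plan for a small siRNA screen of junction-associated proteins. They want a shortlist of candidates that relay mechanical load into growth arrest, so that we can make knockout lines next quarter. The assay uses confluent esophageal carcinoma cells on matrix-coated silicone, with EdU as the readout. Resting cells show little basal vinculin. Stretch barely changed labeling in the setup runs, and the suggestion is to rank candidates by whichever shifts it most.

Before ranking anything, I need an assay in which junctional inhibition is visible. Stretch can stimulate focal adhesion kinase (FAK) despite sparse basal vinculin, so our flat baseline might be growth promotion and inhibition added together. Screening on it could send us off making knockouts of matrix signaling regulators.

I will first qualify the assay with vehicle, FAK inhibitor, inhibitor plus nontargeting siRNA, and inhibitor plus α-catenin siRNA. Each needs matched unstretched chambers. PF-573228, titrated from 10 µM, will be present from two hours before the eight-hour, 20% stretch through the closing two-hour EdU pulse.

I will compute R = stretched labeled fraction / static labeled fraction and compare log R over at least four experiments. If the inhibitor pulls R below one and α-catenin depletion reverses that, the whole screen runs under inhibitor. Candidates then rank by how reliably they return R toward one.

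This behavior has not appeared consistently across labs, so I will also test whether our cells show stretch-induced FAK phosphorylation that the drug suppresses before ordering the library.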